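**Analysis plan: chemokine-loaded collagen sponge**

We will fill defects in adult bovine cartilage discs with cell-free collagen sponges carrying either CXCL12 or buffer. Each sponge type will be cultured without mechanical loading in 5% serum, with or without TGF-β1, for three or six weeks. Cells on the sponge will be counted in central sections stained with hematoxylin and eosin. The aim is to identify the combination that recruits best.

Untreated bovine explants can exceed TGF-β1-treated ones in both surface erosion and implant cells, making a deteriorating group look successful. Findings vary among laboratories, so we will check this with our sponges.

A blinded reader will count implant cells and grade the articular surface in every section, from 0 (smooth) to 3 (completely lost), against freshly fixed discs. We will compare the measures across animals within each arm and harvest, and report both unadjusted. Wherever arms differ in erosion, we will judge them on both measures together.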